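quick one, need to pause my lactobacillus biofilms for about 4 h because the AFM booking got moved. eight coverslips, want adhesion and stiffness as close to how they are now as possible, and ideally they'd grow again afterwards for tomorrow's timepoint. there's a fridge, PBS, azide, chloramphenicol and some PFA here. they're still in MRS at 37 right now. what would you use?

I'd use the fridge and PBS. Rinse gently to remove the MRS, cover with PBS and hold at 4°C, keeping them submerged. That slows growth and acid production, and they should regrow in fresh, warm MRS.

Skip the rest: PFA kills and stiffens, azide works poorly on fermenting lactobacilli, and chloramphenicol allows continued acid production and can alter the wall.

Give each coverslip 15 to 20 minutes at AFM temperature before measuring, staggering them so warm-up times match. Cold PBS can still shift adhesion a little, so treat all eight alike and alternate between groups.

If tomorrow's timepoint can use separate coverslips, keep those sterile and out of the AFM. Record the pause, as regrowth may lag.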